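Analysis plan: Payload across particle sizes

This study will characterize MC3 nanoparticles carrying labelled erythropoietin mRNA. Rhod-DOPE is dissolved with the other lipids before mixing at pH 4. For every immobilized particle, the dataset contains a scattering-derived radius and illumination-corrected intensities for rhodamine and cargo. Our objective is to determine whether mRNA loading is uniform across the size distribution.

We will treat rhodamine as a volume signal, because anionic Rhod-DOPE probably enters the core with cationic MC3 during assembly. Uniform loading therefore predicts a nearly constant cargo/rhodamine ratio. Assuming a surface label would misread that constancy as underloading of large particles.

Because supporting evidence is narrow, we will fit log intensity against log radius in cargo-containing particles, expecting both the cargo slope a and the dye slope b to approach 3. Ratio changes will be reported as (r₂/r₁)^(a−b). A labelled PEG-lipid batch will serve as the area control, with an expected slope near 2.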